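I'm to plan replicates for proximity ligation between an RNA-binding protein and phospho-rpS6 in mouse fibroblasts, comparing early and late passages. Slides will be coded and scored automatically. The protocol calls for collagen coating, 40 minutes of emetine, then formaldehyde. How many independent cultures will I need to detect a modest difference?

Scoring bias isn't a worry, with coded slides and automatic counts. But the cells spend their last 40 minutes under a preparative insult, and living material responds to those. Merely cutting chick retina with corners can set off a wave that dampens its light responses, probably from minor injury. Emetine could be my scissors, depressing dots in both groups until a true difference vanishes. More replicates wouldn't bring it back.

In HeLa cells, one such protein loses signal after emetine or an hour of 200 µg/ml cycloheximide. eIF2α phosphorylation rises too, so initiation arrest is the likely reason. For fibroblasts that is only a suspicion. I'll first compare vehicle, emetine and 100 µg/ml cycloheximide for 15 minutes at both passages, blotting for phosphorylated and total eIF2α. I'll keep a drug only if dots and phosphorylation both stay at vehicle levels, then calculate replicates from the variation under that condition.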